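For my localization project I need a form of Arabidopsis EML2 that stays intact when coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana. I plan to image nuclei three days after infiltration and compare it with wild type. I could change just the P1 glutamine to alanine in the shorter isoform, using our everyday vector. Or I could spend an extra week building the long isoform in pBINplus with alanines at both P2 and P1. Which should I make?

The usual choice is the lone P1 substitution, and its flaw is that EML2 carrying it can still be cut in leaves. The products are about the size of the wild-type ones. If my control were cleaved too, matching images might persuade me that a change in localization needs no cleavage.

The long isoform in pBINplus with both alanines shows no detectable cleavage with turnip mosaic protease. The P2 change is the likely reason, though that is not established, because the cleavable single mutant also differs in isoform and vector. I should therefore copy the whole resistant construct before varying any part of it.

First, I will build that double mutant and a matching wild type in the same isoform and vector. I want a tag at each end for the cleavage check, because one fragment may barely accumulate.

Second, I will express each with active protease and with inactive protease, using the infiltration conditions and harvest day planned for imaging.

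Third, I will blot for both tags. Wild type must be well cut, or an empty mutant lane tells me little. I will score the fragments, since plenty of full-length protein can survive in a sample that is being cleaved. Mutant bands of about wild-type fragment size that appear only with active protease would disqualify the control.

If I later want to know whether P2 makes the difference, I can put the single mutation into the same long isoform and backbone and run the two mutants side by side. A switch to plum pox protease would call for a fresh cleavage test.

I will spend the extra week on the long-isoform double mutant in pBINplus, and begin imaging once it shows no fragments beside a well-cleaved wild type.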